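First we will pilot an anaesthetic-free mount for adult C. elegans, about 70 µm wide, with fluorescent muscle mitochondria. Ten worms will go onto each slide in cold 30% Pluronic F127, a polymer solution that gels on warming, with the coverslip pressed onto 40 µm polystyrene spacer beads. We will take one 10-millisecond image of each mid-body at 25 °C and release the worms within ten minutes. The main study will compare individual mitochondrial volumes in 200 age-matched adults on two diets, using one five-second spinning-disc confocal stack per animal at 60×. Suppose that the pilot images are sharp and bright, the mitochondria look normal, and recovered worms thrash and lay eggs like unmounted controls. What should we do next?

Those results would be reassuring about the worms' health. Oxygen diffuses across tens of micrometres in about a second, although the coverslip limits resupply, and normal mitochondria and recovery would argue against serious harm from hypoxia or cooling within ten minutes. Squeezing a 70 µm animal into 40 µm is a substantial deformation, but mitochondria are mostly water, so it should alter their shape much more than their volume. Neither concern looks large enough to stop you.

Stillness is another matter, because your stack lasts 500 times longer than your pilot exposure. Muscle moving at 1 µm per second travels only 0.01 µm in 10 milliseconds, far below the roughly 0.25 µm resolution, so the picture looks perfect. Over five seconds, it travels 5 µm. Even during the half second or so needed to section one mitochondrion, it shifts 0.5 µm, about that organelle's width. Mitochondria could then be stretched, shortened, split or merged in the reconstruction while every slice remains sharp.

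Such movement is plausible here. The animal is awake, and only a soft gel and friction against the glass oppose its muscles. A narrower gap should increase that friction, while a diet that makes thinner worms would reduce it and could bias your volumes. Is 40 µm narrow enough?

That answer comes from a small amount of experimental data, since mechanics alone will not supply it. Adults at that spacing tend to travel some twenty microns during a stack like yours. With 30 µm spacers, which leave a 70 µm worm a little under half its width, the mid-body typically moves only one or two microns, and animals recover well after ten minutes. Behaviour in the gel varies somewhat between labs, so treat those sizes as a guide.

I would remount with 30 µm beads before starting the main study, keeping your ten-minute limit. Take consecutive five-second stacks from about ten worms per diet, and proceed once individual volumes repeat after any small shifts are aligned. I expect a large improvement, although only those stacks can show that it is sufficient.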